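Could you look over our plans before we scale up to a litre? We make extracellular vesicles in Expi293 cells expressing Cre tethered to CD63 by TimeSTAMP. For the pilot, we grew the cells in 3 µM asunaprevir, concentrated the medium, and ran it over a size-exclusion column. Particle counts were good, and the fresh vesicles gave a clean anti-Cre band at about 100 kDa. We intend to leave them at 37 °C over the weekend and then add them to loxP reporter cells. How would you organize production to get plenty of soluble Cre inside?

Your band pattern is set during production. CD63 takes the fusion into vesicles while the NS3 protease in the linker cuts Cre loose, apparently slowly enough that some fusion is sorted first. Asunaprevir blocks the cut, leaving the band you saw. Removing the drug and warming the vesicles releases almost nothing, so a weekend in the incubator is unlikely to help. I would proceed as follows.

1. Make a new batch with no asunaprevir from transfection through purification, harvesting at about 48 hours. This is the change that matters most. Low doses and pulses are untested, so use them only if they outperform this culture.

2. Alongside it, grow a small culture in 3 µM drug to mark the uncleaved state, and another expressing Cre without an anchor.

3. Use or freeze the vesicles as soon as they are purified. Poor cleavage calls for another production run.

4. Blot the cell lysates and equal numbers of particles. Measure free Cre near 38 kDa and fusion near 100 kDa. The cleaved fraction is free/(free + fusion), but select on free Cre per particle, since a thoroughly cleaved batch may carry little protein.

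5. Compare aliquots held for 0 and 24 hours at 37 °C in case your construct is an exception. Also digest vesicles with protease, with and without detergent. Luminal Cre should survive only when detergent is absent.

6. If you can reclone, try the Synechocystis DnaB mini-intein, which tends to give more free cargo. Include C1A to block N-terminal cleavage and S155D to favour release.

7. Assess delivery separately. Titrate chloroquine around 50 µM to aid endosomal escape, watch viability, and read the reporter at 48 hours. Fusogen-bearing Cre vesicles make a good positive control.

This advice rests on blots of one anchor and one cargo, and delivery is established only for the intein design, so confirm it at small scale before committing a litre.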